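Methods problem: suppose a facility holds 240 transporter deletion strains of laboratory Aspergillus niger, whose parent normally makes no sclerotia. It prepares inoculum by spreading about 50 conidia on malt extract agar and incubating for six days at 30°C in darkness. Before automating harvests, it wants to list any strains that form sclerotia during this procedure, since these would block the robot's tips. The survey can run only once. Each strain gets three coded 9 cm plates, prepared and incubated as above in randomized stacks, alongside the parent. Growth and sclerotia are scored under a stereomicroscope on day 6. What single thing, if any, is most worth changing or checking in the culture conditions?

The quantity sought is whether each strain forms sclerotia under the facility's own inoculum procedure. Any proposed change must therefore be judged by whether it makes the survey more representative of that procedure.

The most obvious concern is that malt extract agar may be a poor inducer. Sclerotium formation in A. niger depends strongly on strain and medium, and the parent makes none, so the survey could return an empty list. A more permissive medium or longer incubation might reveal additional strains, but the robot will meet only six-day cultures on malt extract agar. An empty list would be a useful answer. Light can suppress sclerotia, but both survey and production plates are kept dark.

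Next, deletion strains may differ from the parent in more than their tendency to form sclerotia. Some will germinate poorly or grow slowly, altering colony density and maturity on day 6. That would complicate a claim about transporter function, but the same differences will occur in production, and growth is recorded, so a failed plate will not be mistaken for a negative.

Position within a stack can affect temperature, aeration and exposure to neighbouring cultures' volatiles. Randomizing three plates per strain makes a consistent positional bias unlikely, while coding protects the scoring. Three plates also provide up to about 150 colonies per strain. Very rare formation could escape, as in any finite survey, but routine formation should not. Finally, sclerotia large enough to block a tip are pale, compact bodies that can be distinguished from dark conidial heads under a stereomicroscope, so a positive control strain is not essential for recognizing them.

The risk that these conditions will give a misleading list is low, and altering them for a single run would increase it. Nothing in the culture conditions needs changing or checking, and the survey should proceed as planned.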